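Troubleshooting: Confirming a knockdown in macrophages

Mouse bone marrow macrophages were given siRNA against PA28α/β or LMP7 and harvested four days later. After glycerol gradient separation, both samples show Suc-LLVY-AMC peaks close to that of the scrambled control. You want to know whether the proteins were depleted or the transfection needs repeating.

Before repeating it, blot every lysate for both PA28β and LMP7, and judge depletion against the scrambled control's bands. Cleavage can stay near normal without PA28. When LMP7 goes, β5 takes its place, and reports disagree, without a known explanation, on whether activity drops, persists or climbs.

Since laboratories get mixed results, test your own preparation with wild-type cells and a knockout for each target. Trust an activity threshold only if those controls separate beyond replicate variation, and allow for partial knockdown behaving differently.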